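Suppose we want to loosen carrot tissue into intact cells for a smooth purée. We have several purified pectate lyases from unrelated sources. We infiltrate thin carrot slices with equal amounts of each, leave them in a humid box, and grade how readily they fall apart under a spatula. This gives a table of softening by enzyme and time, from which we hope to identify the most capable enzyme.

Consider what produces one entry in that table. Before the response saturates, a rough model is

softening = c × M × f(pH) + B.

Here c is enzyme concentration, M is macerating ability at the optimum, f is the fraction of activity retained at the working pH, and B is softening from buffer alone. We want to compare M.

A common buffer equalizes B, but each enzyme has its own f, which may be near one for one candidate and near zero for another. That factor can overwhelm the differences in M, so we must first bring it near one for all of them.

This requires measuring it. Prepare overlapping 50 mM acetate, MES, Tris and glycine buffers over pH 3.8 to 10, containing 0.2% polygalacturonate and 0.1 mM calcium chloride. Combine 190 µL with 10 µL of desalted enzyme and record blank-corrected absorbance at 235 nm. Then

rate in µmol/mL/min = slope per minute ÷ (4.6 × path length in cm).

Dialyze each enzyme at the pH of its highest rate, or the nearest at which it is stable. Exclude phosphate, which takes calcium out of solution. Centrifuge, then verify activity and concentration.

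Next fix c at a single value from 0.3 to 0.5 mg/mL, with calcium equal. Saturation hides differences, so dilute if it occurs.

Since the buffers now differ, B differs too. Estimate it with a companion slice given that enzyme's final dialysate, and reduce buffer strength or moderate the pH if that slice is damaged. An inactivated enzyme, ideally a dead variant, tests whether the remainder is catalytic. Grade the pairs at five hours and daily for up to seven days, counting dry damage separately. Reassay apparent failures, and attach a pH to every rank.

Two limits follow. If the profiles match, f cancels and one buffer serves. If the purée's pH is fixed, f at that pH matters, so compare there as well on the real material.

The model is only a guide, with scant direct support from tissue. Test it by treating slices under both optimal and shared conditions.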